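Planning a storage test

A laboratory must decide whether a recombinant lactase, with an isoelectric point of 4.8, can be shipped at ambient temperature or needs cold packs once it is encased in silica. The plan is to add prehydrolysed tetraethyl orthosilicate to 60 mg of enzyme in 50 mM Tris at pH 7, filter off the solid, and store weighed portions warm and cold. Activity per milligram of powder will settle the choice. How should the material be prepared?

The usual approach is to commit the whole batch to Tris and assume that the solid contains the enzyme. However, an acidic protein can give essentially no filterable powder in Tris, leaving nothing to store. This happens with the antigen Ag85b, even when it is fused to a basic domain. Adding magnesium gives the fusion more precipitate but leaves most of it uncaptured, whereas glycine buffer captures both proteins almost completely. The cause is unsettled, and for lactase the failure is a risk to check as follows.

1. Prepare duplicate 1 mL reactions at 1 mg/mL in 50 mM Tris at pH 7 and in 50 mM glycine at pH 7.4, with enzyme-free blanks. Add the prehydrolysed precursor at 1:50 and measure the pH.
2. After one hour, centrifuge at 14,500 × g and wash with 200 µL of water. Assay the supernatant and wash against buffer-matched standards. Captured protein is the input minus the amounts in these liquids.
3. Keep Tris if it captures the enzyme and later releases it intact. If substantial protein stays behind, use glycine. If both fail, try 20 mM calcium chloride in Tris or a pH series. Calcium's heat protection and scale-up performance are not established.
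4. Scale up at the measured reaction pH, first confirming that a 0.7 µm filter retains the particles. Assay the filtrate during collection, and dry the solid for 24–48 hours.
5. Release 1 mg of powder for one hour in 0.5 mL of 50 mM Tris at pH 7 plus 0.5 mL of 190 mM sodium fluoride at pH 2.9, using hydrofluoric acid precautions.
6. Exchange the buffer, compare recovery with input, and check integrity and activity.

Start the storage test only with powder that passes these checks, and choose ambient shipping only if the warm portions still release enough active enzyme.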